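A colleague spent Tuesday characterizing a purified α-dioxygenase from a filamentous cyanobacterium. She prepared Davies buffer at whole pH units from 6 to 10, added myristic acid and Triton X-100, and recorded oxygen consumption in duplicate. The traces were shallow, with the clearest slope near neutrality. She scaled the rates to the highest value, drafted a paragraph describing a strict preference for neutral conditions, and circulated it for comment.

Repeat the profile in individual buffers before claiming a neutral optimum. Acetate will serve at pH 6, Tris–HCl at 7 through 9, and glycine–NaOH at 9 and 10, each at a final 0.1 M and titrated at the assay temperature.

Davies buffer exposes the protein to phosphate at every point. In such a mixture, an α-dioxygenase can run roughly an order of magnitude too slowly and appear inactive at pH values it normally tolerates. Scaling to the highest value conceals the overall loss while leaving any pH-dependent distortion intact. Switching to PIPES, MOPS or HEPES risks the same trouble.

Sensitivity is documented for only a few family members, so the most informative first step is to run Davies and Tris side by side at pH 7 and 8, using one enzyme aliquot and comparing unscaled rates. Faster turnover in Tris would implicate the mixture.

For the revised figure, confirm that pH held during each reaction, assign each buffer its own symbol, and show both pH 9 values. A narrow peak deserves reporting once it persists in a second suitable buffer.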